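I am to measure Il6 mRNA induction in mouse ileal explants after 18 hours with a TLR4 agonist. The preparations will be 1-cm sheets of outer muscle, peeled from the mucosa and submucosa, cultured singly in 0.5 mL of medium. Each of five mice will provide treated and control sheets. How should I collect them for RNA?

If I pick up only the visible tissue, I am assuming that nothing important has separated from it. That assumption can fail with digested protein complexes, where a strongly labelled fragment may lag far behind the main peak in a gradient and escape the count. It also fails with full-thickness ileum left overnight, since villi fall into the medium and can take all the detectable response along.

For that to happen here, I would need villi in the well. They belong to the mucosa, which will be gone before culture begins. My question concerns the muscle layer, and that is what the forceps will pick up.

I will therefore lift each sheet into lysis buffer, homogenise it thoroughly, and compare normalised Il6 between treated and control sheets within each mouse.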